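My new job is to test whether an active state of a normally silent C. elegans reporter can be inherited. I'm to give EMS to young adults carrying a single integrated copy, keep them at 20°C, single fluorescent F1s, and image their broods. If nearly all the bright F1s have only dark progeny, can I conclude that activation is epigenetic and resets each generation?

That inference assumes that an animal's body and gametes share a genotype, although its DNA was damaged just before fertilisation. A lesion can be copied correctly several times before it causes a permanent change. By then the embryo may have set its germline aside.

So my bright worms could have ordinary mutations in the glowing tissue and none to pass on. Most dominant F1 candidates from treated adults fail to transmit, probably for this reason. I'd be announcing resetting on a result that my timing alone could produce.

To judge inheritance from F1 picks, I should mutagenise at about L2, while the parental germline has plenty of dividing left. I'll hatch bleached eggs overnight without food, feed for 16–24 hours at 20°C, and then treat. A heterozygous dominant mutant should give about three-quarters bright progeny. Only if dark broods still predominate will I start testing epigenetic explanations.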